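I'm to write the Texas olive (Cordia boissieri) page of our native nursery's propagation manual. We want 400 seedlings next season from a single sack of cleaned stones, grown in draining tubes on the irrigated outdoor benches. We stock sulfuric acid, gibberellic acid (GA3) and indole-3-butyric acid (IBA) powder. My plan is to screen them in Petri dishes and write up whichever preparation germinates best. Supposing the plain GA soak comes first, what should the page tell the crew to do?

I can't write this page from dishes. In this species GA alone wins there, and adding acid or IBA lowers germination. Yet in watered containers GA alone brings up about a tenth of the seed, with no clear gain over doing nothing, while all three together bring up about half. For 400 seedlings, that means roughly 4,000 stones against 800.

So my draft will specify the whole sequence:

1. Wearing acid protection, coat the stones with 95% sulfuric acid and leave them unstirred for 120 minutes. Neutralize in an agricultural lime bath, wash and dry.
2. Soak for 24 hours in 100 mg/L GA3 at room temperature, stirring twice. Drain and dry.
3. Coat with powder containing 3% IBA by mass.
4. Sow one stone per tube in full sun, and water every two days.
5. Record emergence for at least two months. Treated seed takes about a month, and untreated seed around two weeks more.

I must tell the crew why the order is fixed. Acid would destroy any hormone already applied, and the soak would rinse off the powder.

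The evidence for the reversal comes from just one collection, site and season, so our own sack should decide whether any step can go. I'll start four groups on the same day: untreated, GA, acid plus GA, and all three. Each gets about 70 stones in dishes and another 70 in tubes on our benches.

If acid plus GA equals the full treatment in tubes, I'll delete IBA. If GA alone equals it, I'll delete the acid too. If nothing germinates, I'll test viability. Matching rankings would let me use dishes for this sack, and conflicting ones mean I follow the tubes. Until I have those counts, the page tells the crew to apply all three.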